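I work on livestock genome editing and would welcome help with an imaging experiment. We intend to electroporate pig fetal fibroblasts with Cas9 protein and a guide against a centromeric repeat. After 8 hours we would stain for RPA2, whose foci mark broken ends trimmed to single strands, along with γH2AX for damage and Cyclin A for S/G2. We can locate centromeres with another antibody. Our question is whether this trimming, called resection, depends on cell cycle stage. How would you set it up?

Add early fixations, splitting one electroporation across 0, 1, 2, 4 and 6 hours as well as your 8. In human U2OS and RPE-1 cells whose ribosomal DNA is cut using I-PpoI nuclease mRNA, resection belongs mainly to S/G2 for 2 hours and starts reaching G1 by about 4. Should your fibroblasts do likewise, 8 hours alone could conceal a real stage preference.

Count centromeric RPA2 foci per damaged cell in the Cyclin A-positive and negative groups, with catalytically dead Cas9 setting the background for each. Compare them at the first time when both have centromeric γH2AX and either has RPA2 above background. Confirm that the foci reflect resection by depleting the resection factor CtIP.

"Can I count on early sampling to show a difference in pig cells?"

No. That timing isn't established for your cells, nuclease or locus, which is why you need the series. Run it once. If the gap between stages holds through 8 hours, keep your schedule, and if it shrinks, adopt the earliest informative time and report late G1 foci separately.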